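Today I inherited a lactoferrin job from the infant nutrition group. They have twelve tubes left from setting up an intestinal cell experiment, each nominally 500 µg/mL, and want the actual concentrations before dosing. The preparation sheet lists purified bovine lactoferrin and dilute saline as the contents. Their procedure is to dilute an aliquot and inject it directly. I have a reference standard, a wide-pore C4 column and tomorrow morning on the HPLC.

My first thought is whether I need to work on recovery. That matters when lactoferrin is extracted from a dairy food and collected on heparin, because the food can hold on to it and calcium can interfere with capture. Pure standards account for neither loss. Results for hydrolysed formula are particularly mixed between labs, so if the group ever sends formula, I should test spikes in it myself.

These tubes contain only purified protein and saline, and the aliquots go directly onto the analytical column. Neither source of loss is present. I can use the group's usual procedure, and my steps will be these.

1. I will mix each tube gently, avoiding foam, and look to see that the solution is clear.

2. I will prepare duplicate fivefold dilutions, each with 200 µL of sample and 800 µL of the same saline. That should put them near 100 µg/mL.

3. I will make standards at 10, 25, 50, 100 and 250 µg/mL in that saline, allowing for the reference material's stated purity.

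4. I will run a blank, the standards and the samples at equal injection volumes. The C4 separation will use a gradient of water and acetonitrile, both containing 0.1% trifluoroacetic acid, with detection at 280 nm.

5. I will fit area against concentration and accept the line if r² reaches 0.995. A middle standard at the end will show any drift, and a blank after the highest standard will show carryover.

6. I will calculate each tube's concentration as 5 × (peak area − intercept) / slope. Anything outside the standard range will be rerun at a suitable dilution.

Then I will send the group both replicate values and their mean for each tube, in µg/mL. They can calculate their dosing volumes from those figures as they stand.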